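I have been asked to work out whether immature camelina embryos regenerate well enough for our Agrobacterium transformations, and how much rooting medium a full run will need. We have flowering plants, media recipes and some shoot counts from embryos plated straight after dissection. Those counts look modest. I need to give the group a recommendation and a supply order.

My instinct is to take those counts as the ceiling and subtract something for infection. But in these embryos, pricking followed by inoculation can give two to three times the shoots of pricking alone, and about five times those of untreated tissue. Inoculation alone seems to do nothing, so I have to test the combination before judging the explant.

I will excise mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination and pre-culture them for three days. I need untreated, inoculated-only, pricked-only and pricked-and-inoculated groups, each with at least three dishes of 20. The evidence for the boost is thin, and media or handling could be responsible, so I will add a pricked, mock-inoculated group. If embryos run short, pricking with real inoculation comes first.

Pricking means three to five punctures of the hypocotyl with a 0.3 mm needle, immediately before immersion in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. I will apply a 450 mbar vacuum for three minutes, release it slowly, wait twelve minutes, blot, and co-cultivate for 48 hours in darkness at 21°C.

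Then come four weeks of shoot initiation, two of elongation and four of rooting, with 150 mg/L Timentin for every group and no hygromycin. With dishes as replicates, I will compare adventitious shoots per starting embryo and ask whether inoculation adds more in pricked embryos than in intact ones.

My order will be embryo number times the combined treatment's yield. I will pencil in three shoots per embryo and recount during elongation before pouring rooting medium.

That allowance does not hold under selection, where I will budget for roughly 15 PCR-positive plants per 100 embryos and screen everything, since most regenerants will be negative. If we change genotype or strain, I will measure again, because inoculation could then cost us shoots.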